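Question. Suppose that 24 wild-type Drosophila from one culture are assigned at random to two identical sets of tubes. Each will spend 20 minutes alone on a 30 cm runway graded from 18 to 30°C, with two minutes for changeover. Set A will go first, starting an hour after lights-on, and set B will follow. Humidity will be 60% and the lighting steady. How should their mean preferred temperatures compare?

Model answer. The samples are equivalent, but they are measured in succession, and each measurement is slow. Whenever a quantity changes during a session, this arrangement converts a difference in timing into an apparent difference between samples.

Here the session lasts nearly nine hours, and set B is tested about four and a half hours after set A on average. Since flies prefer higher temperatures later in the light period, B should tend to read warmer. Had B received a treatment, the treatment could wrongly get the credit.

The long session is avoidable. Trials of 20–30 minutes were established for groups, but a fly on its own settles within about three minutes, and a reading then is close to one taken after 10–20. This is an observation without a known explanation, and small differences remain possible.

Each fly should therefore be left undisturbed for three minutes, and the temperature read once where it sits, with no tracking. At five minutes per fly including changeover, all 24 fit into two hours. Test them in mid-afternoon, alternating A and B, and expect the means to agree within sampling error.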